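Does a label's influence cancel when both groups carry it? In yeast, a tagged fragment used to follow prion clumps can abolish a mutation's effect on their size. It possibly draws in chaperones that split the clumps, making up for the defect.

In engineered heart muscle, a calcium-binding sensor shrinks the force gap between healthy tissue and a calcium-handling mutant. Healthy tissue weakens slightly, while the mutant gains strength, probably through reduced calcium stress. Both labels intervene in the process being compared.

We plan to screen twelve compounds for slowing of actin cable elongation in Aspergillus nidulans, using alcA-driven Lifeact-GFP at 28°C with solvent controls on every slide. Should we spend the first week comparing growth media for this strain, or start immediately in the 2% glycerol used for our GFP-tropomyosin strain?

| Label | Target | Difference at risk |
|---|---|---|
| Tagged fragment | Prion clumps | Size |
| Sensor | Calcium | Force |
| Lifeact | Actin | Elongation rate |

The mechanisms differ, but here too the controls are already treated. Lifeact stabilizes cables, so an active compound might have little left to slow and be discarded.

Compare media first. Although glycerol suits tropomyosin, it produces enough Lifeact to cut elongation about sixfold. Start from 2% threonine plus 0.01% glucose, an inducer with a trace of repressor, which gives lower expression and largely restores dynamics. Vary the glucose slightly and take the dimmest trackable condition. Begin screening once control cables grow at roughly 0.4–0.6 µm/s.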